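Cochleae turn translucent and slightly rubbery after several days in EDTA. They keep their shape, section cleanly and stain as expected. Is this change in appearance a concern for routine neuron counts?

No, this is how a properly decalcified cochlea should look and feel. EDTA removes the mineral that makes bone hard and opaque, leaving the flexible collagen matrix. Since yours hold their shape, section cleanly and stain well, go ahead with the counts.

Once the capsule gives under gentle forceps pressure, rinse in PBS and continue processing. Keep fixation and EDTA times similar across groups so that staining and shrinkage are comparable.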